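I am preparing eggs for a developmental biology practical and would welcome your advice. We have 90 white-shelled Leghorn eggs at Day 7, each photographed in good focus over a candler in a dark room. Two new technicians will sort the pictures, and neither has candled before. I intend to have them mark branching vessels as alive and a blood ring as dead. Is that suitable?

Vessels are only a useful sign when the shell lets you see them. Pigment and spots can hide them in photographs, leading novices to call living embryos dead, and then the sharpness of the air-cell boundary is a better guide. Your shells are white, and Day 7 vessels should show plainly, so proceed as planned. Mark a branching red network as alive, a blood ring as dead, and a clear egg as infertile or a very early loss. Recandle any that are ambiguous.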